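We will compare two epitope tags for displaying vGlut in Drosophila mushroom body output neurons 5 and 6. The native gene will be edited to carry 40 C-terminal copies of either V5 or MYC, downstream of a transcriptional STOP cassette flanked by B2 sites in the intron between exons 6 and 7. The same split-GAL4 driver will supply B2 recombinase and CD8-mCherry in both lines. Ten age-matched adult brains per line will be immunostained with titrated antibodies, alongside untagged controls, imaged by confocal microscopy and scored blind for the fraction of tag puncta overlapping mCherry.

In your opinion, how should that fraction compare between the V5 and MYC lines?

The overlap fraction depends on where tagged protein is made and what else the stain detects. The STOP cassette could permit read-through and be spliced away, labelling unrecombined neurons. Because glutamatergic neurons vastly outnumber the targets, modest leakage could lower overlap, and untagged controls would not reveal it. However, polyadenylation cassettes generally terminate efficiently, and both lines share the same cassette and position. A substantial difference would require leakage bright enough to be detected with only one tag, which is unlikely. Brains lacking recombinase would check this.

Among the handling steps, aldehyde fixative can modify the lysine in either epitope, but forty copies leave ample binding sites. Detergent extracts lipids, yet fixed vGlut and CD8-mCherry remain in place, and mounting medium affects both lines alike. Antibodies can bind unrelated material, with anti-MYC sometimes giving more background, but titration and untagged brains address this. These effects should mainly alter brightness.

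Finally, the repeats could disturb sorting, but both occupy the cytoplasmic tail, and even misrouted protein would remain within mCherry-labelled cells. The B2 site left after excision is removed with the intron.

The fraction should therefore be high and similar in the two lines, with V5 and MYC puncta concentrated in the presynaptic terminals of the labelled output neurons.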